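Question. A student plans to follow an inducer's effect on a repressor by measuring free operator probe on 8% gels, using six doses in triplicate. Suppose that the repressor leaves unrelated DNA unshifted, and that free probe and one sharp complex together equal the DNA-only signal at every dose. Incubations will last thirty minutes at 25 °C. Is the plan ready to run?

Model answer. The student infers binding from what is absent from one band. That exaggerates binding when material has a second place to go. In shift assays, probe can precipitate with protein, and a ligand that prevents this mimics release, even down to having no effect on a ligand-binding mutant.

Here, however, the two bands contain all the input, leaving none for aggregates, and the complex is specific. Every gain in free probe must therefore come from soluble complex, which makes free probe a valid measure of release. The student should run the triplicates as planned and plot the free fraction against inducer concentration.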